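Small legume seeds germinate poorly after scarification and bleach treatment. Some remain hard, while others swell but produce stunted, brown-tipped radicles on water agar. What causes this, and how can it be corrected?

You most likely have uneven scarification combined with bleach injury. Seeds that stay hard were never breached, while those with brown, stunted radicles were probably opened enough for bleach or acid to reach the embryo, or were abraded too deeply.

Scarify small batches gently between sheets of fine sandpaper, just until the coats look scratched. For larger lots of Medicago or similar seed, concentrated sulphuric acid for about five to ten minutes is more uniform, but test the timing first. Use dry seed, a fume hood and acid protection, then drain thoroughly and flood with plenty of ice-cold water, since a small volume heats enough to cook the seed. Acid also sterilises the surface, so you can usually omit the bleach.

Otherwise, use about 1% sodium hypochlorite for two to three minutes, checking the strength on the bottle, and rinse six times in sterile water. Soak for three to four hours with several water changes, then plate the swollen seeds. Nick any hard ones opposite the radicle and soak them again. Two or three days at 4°C evens out germination in temperate species. Follow that with 20 to 22°C in the dark on 0.8 to 1% agar, inverting the plates so that the radicles grow straight in humid air.

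To find the damaging step, compare twenty seeds each given hand nicking alone, your scarification alone, and scarification plus bleach. Browning only in the last group implicates the bleach, while browning in the last two means the scarification is too harsh. If bleach is the problem even at the lower dose, sterilise the seeds intact, rinse, and nick them aseptically afterwards.

If even the nicked seeds do badly, suspect old or infected seed, especially if you see ooze or mould. Very dry seed can benefit from a day in humid air before soaking, but failing that, get a fresh lot.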